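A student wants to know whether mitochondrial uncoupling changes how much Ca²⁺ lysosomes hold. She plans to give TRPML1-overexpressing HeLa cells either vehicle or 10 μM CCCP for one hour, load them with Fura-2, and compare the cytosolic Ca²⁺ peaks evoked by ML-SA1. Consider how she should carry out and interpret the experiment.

**1. What is wrong with the usual reading, that a bigger peak means fuller lysosomes?**
This treatment enlarges the ML-SA1 peak while shrinking the response to GPN, a rough, channel-independent store indicator. Oxidative sensitization of TRPML1 is the likely reason for the enlargement.

**2. Would opposite responses prove that TRPML1 drains the store?**
No. Ca²⁺ loss unrelated to the channel could look identical.

**3. What should she do?**
She should test GPN and ML-SA1 on separate sister coverslips, in Ca²⁺-free solution with 1 mM EGTA, and report both responses.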